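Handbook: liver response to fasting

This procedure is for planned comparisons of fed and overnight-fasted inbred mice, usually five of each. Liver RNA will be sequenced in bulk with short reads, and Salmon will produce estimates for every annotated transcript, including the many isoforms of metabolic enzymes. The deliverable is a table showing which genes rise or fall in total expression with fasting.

1. Confirm the question. For isoform usage, dividing counts by quantification overdispersion helps some tests and harms others, and edgeR diffSplice on divided counts is the default. Labs' results differ, so such projects need a check on simulated reads. This project asks only about gene totals.
2. Sum the undivided transcript estimates by gene, for example with tximport. Uncertainty over which isoform produced a read largely cancels in the sum, so division is unnecessary.
3. Filter and normalize to handle low counts and library differences, then run the standard edgeR gene-level test.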